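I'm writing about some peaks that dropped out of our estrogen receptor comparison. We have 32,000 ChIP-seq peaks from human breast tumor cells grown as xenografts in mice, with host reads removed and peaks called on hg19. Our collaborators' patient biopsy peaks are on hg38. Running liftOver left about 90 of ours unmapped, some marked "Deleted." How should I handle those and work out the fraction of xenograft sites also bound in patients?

You can keep your liftOver result and set those peaks aside. "Deleted" deserves more suspicion when you map between species, such as human and mouse, where one pipeline misses diverged sequence that another can align. In that setting you would consult an independent multispecies alignment before calling anything non-alignable. Your cells grew in mice, but the peaks are human sequence moving between two human assemblies, so ordinary coordinate conversion is the right tool.

1. Confirm that you used hg19ToHg38.over.chain.gz with the default minMatch of 0.95, and that each peak has a unique name. Converted and unmapped records should add up to your input.
2. Skim the unmapped file. Losing 90 of 32,000 is unremarkable, and such failures usually lie where the reference was revised. They say nothing about evolutionary loss or deletions in the tumor.
3. Remove those peaks from the comparison and save their names in a supplementary file. If one lies at a locus you particularly care about, realign the reads to hg38 and look at it there.
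4. Restrict both datasets to the same chromosomes and filter both with the same hg38 blacklist, so that differences in filtering do not appear as differences in binding.
5. Run bedtools intersect with -u, giving the converted xenograft peaks as -a and the biopsy peaks as -b. This counts each xenograft peak once, even if it touches several biopsy peaks.
6. Divide that count by the number of xenograft peaks remaining after conversion and filtering. This is your shared fraction. Bear in mind that shallow biopsy libraries can lower it by missing weak sites.

In the methods, give the chain file, the threshold and the overlap rule, and describe the excluded peaks as "not converted from hg19 to hg38."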